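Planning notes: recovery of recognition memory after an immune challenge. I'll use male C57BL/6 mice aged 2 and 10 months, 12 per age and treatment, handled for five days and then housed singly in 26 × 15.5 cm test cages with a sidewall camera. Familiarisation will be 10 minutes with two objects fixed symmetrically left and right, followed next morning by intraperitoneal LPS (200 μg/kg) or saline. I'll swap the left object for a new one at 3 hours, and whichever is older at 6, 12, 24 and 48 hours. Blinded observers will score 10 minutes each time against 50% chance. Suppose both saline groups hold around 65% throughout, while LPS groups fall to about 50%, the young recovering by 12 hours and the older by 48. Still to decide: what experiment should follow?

Let's first mark where the new object sits: left, right, left, right, left. Could a favourite side produce these curves? A shared side preference would push scores up and down on alternate tests, yet our saline mice hold 65% throughout. For side bias to erase preference after LPS, the mice would have to stay near one object almost regardless of its identity, which we'd see as extreme individual scores or a zigzag. Ordinary side bias doesn't explain a dip and recovery.

Next we should consider sickness. This dose will reduce exploration for several hours, probably longer in older mice. Moving less doesn't itself force a ratio to 50%, but losing interest in novelty could. Each later test also depends on learning an object during the preceding session, so poor sampling can carry forward. That is plausible enough to shape our follow-up, and we can check exploration times in the videos. The lengthening intervals matter less, since both ages share them and controls cope.

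We can therefore take the result as slower recovery of novel-object preference at 10 months, and next ask what prolongs the deficit. Let's test fresh cohorts of both ages once, 24 hours after LPS or saline, when the ages differ. We'll train to equal exploration time and compare a delay of minutes with one of hours, recording locomotion and food intake, then measure hippocampal and perirhinal IL-1β and microglial activation. Failure only at the longer delay would support a memory deficit, and would justify testing whether IL-1 receptor blockade speeds recovery.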